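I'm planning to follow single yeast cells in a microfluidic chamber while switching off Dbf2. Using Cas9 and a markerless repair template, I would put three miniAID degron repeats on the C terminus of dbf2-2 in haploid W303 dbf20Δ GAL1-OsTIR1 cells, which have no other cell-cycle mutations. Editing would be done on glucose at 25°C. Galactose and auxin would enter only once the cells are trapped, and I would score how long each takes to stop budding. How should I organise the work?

Install CDC14-TAB6-1 before editing. In W303 without DBF20, miniAID-tagged dbf2-2 is lethal even uninduced, and using Cas9 gives you the same protein. One repeat is lethal too. CDC14-TAB6-1 loosens the nucleolar anchoring of the phosphatase Cdc14 and restores efficient growth, while galactose plus auxin still halts proliferation of the three-repeat strain.

Sequence both loci. At 30°C, choose clones that fail only on 2% raffinose, 1% galactose and 0.1–0.25 mM indoleacetic acid, where the untagged parent should grow. Time depletion by western blot. Load CDC14-TAB6-1 cells in every control chamber, since the allele deregulates Cdc14. Record successive budding events, because induced cells can still exit mitosis and rebud.

The scientist wrote back, "Do we actually know why an idle tag kills them?"

The expert replied, "Partly. They die mainly from releasing too little Cdc14. The tag probably weakens the mutant kinase's activity, though it might reduce its amount instead. The rescue works whichever is true, so build the CDC14-TAB6-1 parent now."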